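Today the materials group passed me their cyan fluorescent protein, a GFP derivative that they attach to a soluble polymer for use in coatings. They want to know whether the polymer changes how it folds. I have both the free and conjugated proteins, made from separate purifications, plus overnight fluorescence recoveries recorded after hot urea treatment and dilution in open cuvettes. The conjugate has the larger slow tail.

I cannot blame the polymer yet. Either batch might contain immature protein that refolds and then develops its chromophore, so different tails could simply reflect different preparations. I will give the tail its own freely fitted exponential alongside two folding terms. Then I will denature each material with 5 mM dithionite, dilute into aerated buffer without it and fit the reoxidation rate. Wherever that matches the tail, I will report the tail as maturation and calculate folding fractions from the other two amplitudes. A match is indirect evidence, so I will check that excluding oxygen suppresses the tail.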